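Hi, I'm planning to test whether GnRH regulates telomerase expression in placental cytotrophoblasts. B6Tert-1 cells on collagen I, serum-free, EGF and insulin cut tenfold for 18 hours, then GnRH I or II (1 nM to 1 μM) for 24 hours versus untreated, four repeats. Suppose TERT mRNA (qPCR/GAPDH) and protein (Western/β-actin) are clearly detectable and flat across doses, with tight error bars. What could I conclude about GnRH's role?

My first question is whether this line can stand in for primary cytotrophoblasts. For a gene such as MMP-26, altered regulation after immortalization would be a general caveat. Here it is decisive, because B6Tert-1 was immortalized by introducing human TERT, the very gene you are measuring.

That transgene runs from a constitutive promoter and probably supplies most of the TERT message and protein. Ordinary coding-region primers and your antibody will not distinguish it from the native product. GnRH could therefore shut down the endogenous gene, or raise its small contribution severalfold, and barely move the total. Tight error bars would mainly show that the transgene is steadily expressed.

You could conclude only that total TERT in this engineered line is unchanged at 24 hours, leaving GnRH's role in placental telomerase regulation open. To answer that, use primary first-trimester cytotrophoblasts or villous explants, measuring TERT mRNA and telomerase activity. Primers in a native untranslated region absent from the construct would allow a preliminary look in B6Tert-1.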